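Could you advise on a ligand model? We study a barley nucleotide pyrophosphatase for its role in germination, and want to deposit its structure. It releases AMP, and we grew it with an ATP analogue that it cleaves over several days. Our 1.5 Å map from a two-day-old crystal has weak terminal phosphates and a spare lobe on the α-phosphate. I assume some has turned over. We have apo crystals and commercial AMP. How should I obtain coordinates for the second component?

Most people would soak in AMP and copy its coordinates, but added AMP may bind with a relaxed phosphate that misses your lobe. AMP made by in-line attack can stay inverted, with its new oxygen on the attack axis, even when metal and leaving group are no longer visible.

Take your coordinates from identical analogue co-crystals left to react completely, with no fresh analogue. Measure the hydrolysis rate constant k in the drops and harvest at several ages around and beyond 3/k. Accept crystals whose omit maps show clear AMP and no β- or γ-phosphate, and build the pose in several, starting without ligand.

Do the soak too, since this behaviour is documented for just one enzyme and your AMP may relax or escape. Overlay both structures to see which places an oxygen in the lobe. Then refine tetrahedral substrate and aged product at q and 1 − q, estimating q from the terminal phosphates if they depart on cleavage. Inflated B-factors for those phosphates at full occupancy and a weakened attacking water would support your interpretation.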